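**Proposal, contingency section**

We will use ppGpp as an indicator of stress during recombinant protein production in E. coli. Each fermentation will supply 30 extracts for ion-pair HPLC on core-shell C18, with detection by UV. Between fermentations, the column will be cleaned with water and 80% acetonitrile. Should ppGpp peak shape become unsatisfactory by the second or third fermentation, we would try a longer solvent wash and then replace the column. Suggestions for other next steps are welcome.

**Reviewer's comment**

Both fallbacks leave the incoming contamination unaddressed. When samples deposit something that the cleaning liquid barely removes, longer cleaning achieves little, and a replacement part simply starts collecting the same deposit.

These columns can last about 250 injections, yet ppGpp may split after 30–50, which is during your second fermentation. Divalent metals are probably responsible, although the evidence is the rescue by a chelator rather than any measurement of metals. You could discard a series of serviceable columns, and meanwhile mistake a shrinking sharp peak for reduced stress.

Try 50 mM EDTA at pH 8.0 first, after checking the column's pH tolerance. Use 20–30 mL, preceded by 20 mL and followed by 30 mL of 5% acetonitrile. Never go directly to your 80% wash, in which EDTA can precipitate. Reload the ion-pair reagent and inspect a ppGpp standard, looking for column damage if it has not improved. Better still, schedule this wash every 20–25 injections from the outset.

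Add one further contingency. If the standard looks good but spiked extracts show ppGpp on a raised baseline, or no pppGpp, more washing is unlikely to help. Measure those two in a separate isocratic strong anion-exchange run.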